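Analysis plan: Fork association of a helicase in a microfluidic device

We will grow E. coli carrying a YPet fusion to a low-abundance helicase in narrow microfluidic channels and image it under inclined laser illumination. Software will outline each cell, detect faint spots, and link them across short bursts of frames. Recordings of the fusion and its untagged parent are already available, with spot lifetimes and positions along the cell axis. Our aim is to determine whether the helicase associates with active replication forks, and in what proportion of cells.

A linked spot arises whenever enough light appears at one location in successive frames. Bound molecules can cause this, but so can unfused fluorescent protein, for reasons that are unclear. That background can reach about 30% of cells while an untagged parent remains below 1%. Findings vary across laboratories, and validated single-molecule tracking may discriminate better, so we will measure the background in this device.

**Primary control.** We will delete the helicase coding region from the fusion, leaving YPet under identical transcription and translation signals. We will compare growth and brightness, then process both strains with the same software settings. Any additional promoter will receive its own control.

**Sensitivity.** Tagged DnaX and HolD, at three or four copies per replisome, and single-copy HolA will serve as standards. The lowest copy number reliably distinguishable from unfused YPet will define our limit.

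**Replication dependence.** We will load washed stationary-phase cells, perfuse them with salts, and verify that they do not elongate. The multicopy standards should decline toward background. We will avoid temperature-sensitive mutants because heating can suppress foci even when replication is normal.

**Estimation.** Spots remaining within one pixel in three of four frames will be classed as stable, and transient spots will be tabulated separately. Each independent experiment will yield the fraction of cells with stable spots for the fusion, f, and for unfused YPet, b. Differences comparable to replicate variation, often several percentage points, will be treated as unconvincing. Assuming that specific and background spots occur independently, we will estimate the fraction with detectable specific foci as (f − b)/(1 − b).

**Position.** Midcell and quarter-cell counts will be compared with chance, calculated as total window length divided by nucleoid length. Such windows can cover most of the nucleoid.

**Decision.** We will conclude replication-associated binding only if the growing fusion exceeds both unfused YPet and the non-replicating control. An excess persisting without replication will leave fork binding unresolved, since slow diffusion or nonspecific DNA binding could explain it. Absent an excess, we will report no detection at the calibrated limit, without excluding fewer copies, brief residence, or binding at few forks. The raw percentage will not be presented as a lower bound.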